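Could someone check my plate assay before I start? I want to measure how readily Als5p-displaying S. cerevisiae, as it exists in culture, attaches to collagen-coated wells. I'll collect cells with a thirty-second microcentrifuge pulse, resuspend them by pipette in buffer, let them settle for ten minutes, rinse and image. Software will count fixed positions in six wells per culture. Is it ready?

People often worry about biased choice of fields, but automated counts at fixed positions deal with that.

My concern is the physical disturbance right before you measure. Living specimens can react quickly to small insults, and you then record the reaction as normal behaviour. In chick retina, a corner left during dissection can launch a wave that dampens light responses throughout the piece, probably from slight injury.

Your equivalent is the pulse and resuspension. Force probably clusters Als5p, so I suspect that you would overestimate attachment, although the size of any effect with your spin and surface is unknown.

In bead assays, one three-minute spin with gentle resuspension can boost initial adhesion about 1.7-fold, with no vortexer involved. Grow your cells in medium buffered at pH 5.5 and pipette them slowly straight into the wells. If you need the other buffer, first compare never-centrifuged cells with cells pulsed and resuspended in their own medium, in triplicate from at least two cultures. Keep the pulse only if the counts match within the precision you need.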